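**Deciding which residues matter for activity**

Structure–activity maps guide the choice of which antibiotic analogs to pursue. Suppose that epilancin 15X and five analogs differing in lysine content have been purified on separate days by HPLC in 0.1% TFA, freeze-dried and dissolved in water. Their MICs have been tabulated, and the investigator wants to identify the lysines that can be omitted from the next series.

These peptides went from TFA to water with no counterion exchange. Each therefore carries trifluoroacetate, which can mask potency without directly affecting bacteria, and unequal amounts can mimic structural effects. Before ranking residues, lyophilize every peptide, including the parent, from 2 mM HCl at least three times under identical conditions. Then dissolve each in sterile water, remeasure its concentration and repeat the MICs. Arithmetic cannot rescue the original table, because the effect is poorly quantified. Replicate assays of both salts at equal molarity will show its size for each analog.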